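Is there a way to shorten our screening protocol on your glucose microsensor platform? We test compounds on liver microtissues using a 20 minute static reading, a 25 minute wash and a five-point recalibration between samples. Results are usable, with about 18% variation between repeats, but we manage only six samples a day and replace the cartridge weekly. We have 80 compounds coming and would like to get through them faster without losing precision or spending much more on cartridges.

Yes, recalibration and washing are the best places to save time.

1. Calibrate fully each morning, then check one middle standard between samples. Recalibrate only if it drifts by more than about 5 to 10%.
2. Record a washout and stop once baseline is stable. Try ten minutes, checking carryover with a vehicle control after a strong compound.
3. Keep the 20 minute reading, since shortening it costs precision, and pretreat the next microtissue meanwhile.

That should allow roughly 12 samples daily on the same weekly cartridge, provided sensitivity holds. First compare both protocols using vehicle and a known active compound. Include a tissue-free reading and, if available, an enzyme-free electrode, since in some setups peroxide from oxidase sensors accumulates without flow and makes uptake look too low.

For a bigger gain, incubate microtissues in parallel in a plate and measure only their spent medium, under flow. Either way, screen at one concentration in duplicate and save dose responses for hits.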